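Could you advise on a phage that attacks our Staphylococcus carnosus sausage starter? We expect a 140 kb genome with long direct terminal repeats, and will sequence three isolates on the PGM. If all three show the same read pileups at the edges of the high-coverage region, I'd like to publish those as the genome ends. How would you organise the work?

Plan on run-off Sanger sequencing of both ends. In Bacillus phages with long repeats, Ion Torrent pileups can recur across isolates yet sit about 75 bp inside the terminus, understating the repeat. Whether your host's phages do this is unsettled, so treat your positions as approximate and apply no fixed correction. Place outward-facing primers within the repeat, 150–250 bp from each pileup, and sequence virion DNA directly. Expect the signal to roughly halve at an untemplated A. Publish the last base before that A as each end.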